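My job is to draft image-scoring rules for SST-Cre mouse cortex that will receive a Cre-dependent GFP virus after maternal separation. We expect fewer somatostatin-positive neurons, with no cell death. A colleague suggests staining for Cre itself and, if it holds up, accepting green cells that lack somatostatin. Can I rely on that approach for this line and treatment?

Without that check, I would call every green, somatostatin-negative cell leak, and could erase the effect of separation. With parvalbumin and cholecystokinin drivers, prenatal valproate or poly(I:C) does produce extra Cre-containing, marker-negative neurons in neonatal prefrontal cortex. I can't take the same outcome for granted with SST-Cre and a postnatal stressor.

The stain is a sound way to decide, since it detects the protein the virus needs. It doesn't demonstrate infection, so I also need a pilot injection.

I'll request about three separated and three normally reared mice at the age of surgery, stained for Cre plus somatostatin and, separately, Cre plus Sst RNA. I'm looking for preserved Cre numbers with a bigger marker-negative portion after separation. If Cre drops too, I'll propose earlier injection or lineage labeling.

If the stain and pilot both support access, my rules will be to mark all green cells first, score somatostatin second, and estimate leak from injected Cre-negative mice. Scorers will retain the negative cells, and I'll report only their excess over normally reared mice as due to separation.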